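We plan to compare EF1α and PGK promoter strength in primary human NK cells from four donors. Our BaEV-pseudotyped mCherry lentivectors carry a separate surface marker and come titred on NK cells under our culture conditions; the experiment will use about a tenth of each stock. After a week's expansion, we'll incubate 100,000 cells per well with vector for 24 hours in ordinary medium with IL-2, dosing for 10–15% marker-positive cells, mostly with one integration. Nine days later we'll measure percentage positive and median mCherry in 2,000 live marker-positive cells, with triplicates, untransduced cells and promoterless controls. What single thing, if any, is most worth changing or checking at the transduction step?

We need transduction to give us enough cells carrying mostly one vector copy, so that brightness reflects the promoter. If integrations are roughly Poisson, 10–15% positive means that about 5–8% of positive cells have more than one. Uneven susceptibility among NK cells could raise that fraction, but a modest bright tail barely moves a median, and we are dosing both vectors to the same range.

The obvious worry is that NK cells are hard to transduce, which might tempt us to add RetroNectin, Vectofusin or a spin. But our titres were measured on NK cells under our culture conditions, so inefficient entry is already built into the dose. We also need only a tenth of each stock, leaving little to gain by saving vector. Changing the delivery method would make those titres less applicable and could push us towards multiple integrations.

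Could a poorly permissive donor leave us short? Suppose we got only 3% positive. That would still be about 3,000 transduced cells per well before nine further days of culture, against 10,000–15,000 at the intended dose. We would need both poor transduction and poor survival or recovery to miss 2,000 events. An unusually permissive donor would show up in the percentage positive that we already plan to measure, and we compare promoters within each donor.

Next, particles can deliver mCherry or marker protein without integrating. That would matter after a day or two, but nine days of turnover and division should remove most of it, along with most expression from unintegrated DNA. Our untransduced and promoterless controls define the background, while gating on the separate marker keeps dim mCherry cells in the analysis, so we avoid flattering the weaker promoter.

None of these risks looks large enough to distort the comparison or justify an extra check, so we should run the transduction as planned.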